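It takes three chains of the blood protein ANGPTL3, joined together, to inhibit the enzyme endothelial lipase. Laboratory standards mostly have that form, while serum appears to contain mostly inactive single chains. Ordinary antibody tests count both, so they exaggerate the active supply while performing beautifully on the standard. Any inclusive measurement can mislead when its reference lacks something that real samples contain.

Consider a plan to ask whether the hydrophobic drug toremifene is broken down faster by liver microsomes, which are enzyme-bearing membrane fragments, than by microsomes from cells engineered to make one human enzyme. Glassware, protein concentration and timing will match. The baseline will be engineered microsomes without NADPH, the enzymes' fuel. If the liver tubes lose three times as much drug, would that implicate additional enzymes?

Missing drug is another inclusive measurement, and its baseline here comes from a different material. Whatever the baseline leaves out will be attributed to the process of interest. Metabolism corresponds to the active assemblies, and other losses to the single chains. Should liver have more of those losses, researchers could go hunting for enzymes that contribute nothing. Should it have fewer, real metabolism would be concealed.

With the related drug tamoxifen, non-metabolic loss can differ between preparations by tens of percentage points, even in glass at equal protein. The evidence is limited and the cause unknown, but a borrowed baseline could generate the entire apparent breakdown. The result would therefore support no estimate, however cautiously worded. Each preparation needs its own fuel-free tubes, extracted identically. Count only the additional loss with NADPH, and check that measured products roughly account for it.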